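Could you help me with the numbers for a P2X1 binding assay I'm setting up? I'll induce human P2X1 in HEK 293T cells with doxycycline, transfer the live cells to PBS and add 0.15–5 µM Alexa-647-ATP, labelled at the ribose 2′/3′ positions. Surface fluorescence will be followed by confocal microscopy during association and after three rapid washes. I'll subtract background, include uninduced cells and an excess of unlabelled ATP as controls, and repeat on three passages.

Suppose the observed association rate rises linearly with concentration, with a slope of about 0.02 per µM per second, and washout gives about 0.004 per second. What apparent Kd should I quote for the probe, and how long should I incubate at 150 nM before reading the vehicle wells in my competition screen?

For a single effective binding step, the observed rate is kon × [probe] + koff. The supplied values give koff/kon = 0.004/0.02 = 0.2 µM. At 150 nM, the observed rate is 0.003 + 0.004 = 0.007 per second, corresponding to a half-time of about 100 seconds.

One concern is that ribose-labelled ATP can act as an agonist. P2X1 desensitises within about a second of activation, so binding followed over minutes will mainly reflect desensitised receptor. This defines what the apparent Kd describes, but does not invalidate it for a screen run under the same conditions.

Agonist-bound receptors can also internalise, removing surface signal without dissociation. To shift the Kd twofold, internalisation would have to account for half the washout rate, clearing surface receptor with a half-time of about six minutes. Some contribution is plausible in warm cells, but it should be smaller at room temperature. An association plot intercept near 0.004 per second would be consistent with the simple model, while a stable plateau and little intracellular fluorescence would argue against substantial uptake.

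Finally, binding or ectonucleotidases could deplete the probe. A 200 µL well contains 30 pmol, whereas 50,000 cells with a generous million sites each offer roughly 0.1 pmol. Binding depletion is therefore negligible, and substantial hydrolysis is unlikely during a short incubation with a washed, sparse monolayer.

The value to quote is an apparent kinetic Kd of about 0.2 µM, specifying live cells, PBS and the temperature. Vehicle wells should be incubated for about 10 minutes, reaching 98.5% of a plateau at roughly 43% occupancy. They should be read promptly at a fixed time after washing, since a 30-second delay loses about 11% of the signal. Wells containing slowly dissociating competitors may need longer to equilibrate.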